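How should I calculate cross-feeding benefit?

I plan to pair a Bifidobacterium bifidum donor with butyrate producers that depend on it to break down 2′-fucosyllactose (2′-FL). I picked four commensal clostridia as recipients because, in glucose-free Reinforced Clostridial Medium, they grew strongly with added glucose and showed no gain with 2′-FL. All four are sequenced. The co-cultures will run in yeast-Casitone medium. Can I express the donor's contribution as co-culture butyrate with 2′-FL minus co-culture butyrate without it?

That subtraction credits the donor with everything the recipients can do alone, and you have not yet shown that they need help. Clostridia that look negative in Reinforced Clostridial Medium can consume 2′-FL in the very medium you are moving to. Glucose growth offers no protection, because 2′-FL requires additional enzymes or transporters. The effect is established for only one species and its cause is unknown, so test each recipient.

1. Search its genome for an intact GH95 fucosidase. Before expanding the culture work, check for both a secretion signal peptide and a fucosyllactose transporter, including the binding protein. GH95 with either makes a medium problem more plausible. An intracellular enzyme without the transporter does not.

2. Grow each recipient alone in both media, in parallel, with 1% 2′-FL. Give each medium no-sugar, glucose and uninoculated controls, and include a known user.

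3. Follow replicate cultures for 48 hours to allow for lags. Within each medium, subtract the area under the no-sugar curve from the area with 2′-FL, and compare the difference with replicate scatter.

4. Run all supernatants on thin-layer chromatography beside uninoculated medium and standards of 2′-FL, lactose and fucose. Accumulation of both products shows only cleavage. Fucose alone fits consumption of the lactose portion.

5. Measure acetate and butyrate against the no-sugar controls.

A recipient that removes 2′-FL and gains growth or acids in either medium is a user, so note the medium and extent and stop describing it as donor-dependent. If the sugar stays intact in both while the known user consumes it, write "use not detected" with the conditions. Those are your best candidates. For now, all four are undetermined.

In the final experiment, include each partner alone in the same medium. Calculate every culture's butyrate gain over its no-sugar control, then subtract both monoculture gains from the co-culture gain. This estimates the extra butyrate due to pairing them.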